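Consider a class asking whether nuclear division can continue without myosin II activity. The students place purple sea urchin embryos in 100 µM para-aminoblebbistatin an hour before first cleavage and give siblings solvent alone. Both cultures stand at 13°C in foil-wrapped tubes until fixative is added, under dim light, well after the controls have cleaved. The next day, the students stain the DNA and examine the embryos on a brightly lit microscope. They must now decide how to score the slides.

The usual approach is to count cells and nuclei and attribute any difference from controls to continuous myosin inhibition. Its weakness is the assumption that the drug kept working. Although para-aminoblebbistatin is described as photostable, about 5–7 minutes of intense white fiber-optic light can release living embryos from the block without washout.

That requires bright exposure before fixation, however. These embryos developed under foil and were fixed in dim light. They met the bright lamp only when they could no longer contract, so ordinary scoring is appropriate.

Classify each embryo as undivided, furrowed or divided, and record its number of nuclei. For each culture, divide the number of undivided embryos with two or more nuclei by the total scored. Count elongated or slightly pinched embryos as undivided, since those shapes are expected during a successful block.

An excess of binucleate single cells in the treated culture shows that nuclear division continued while cytokinesis failed. The students can draw that conclusion directly, using whatever illumination gives a clear image.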